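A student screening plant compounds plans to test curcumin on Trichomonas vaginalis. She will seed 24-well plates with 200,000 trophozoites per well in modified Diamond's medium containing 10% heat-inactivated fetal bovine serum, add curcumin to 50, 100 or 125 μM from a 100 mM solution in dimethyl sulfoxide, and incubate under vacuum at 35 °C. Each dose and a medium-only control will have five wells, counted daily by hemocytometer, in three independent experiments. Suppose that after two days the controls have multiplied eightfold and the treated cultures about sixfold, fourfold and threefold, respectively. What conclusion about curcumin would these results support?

A hemocytometer count reflects how many recognizable trophozoites are present, so anything that slows division could resemble a curcumin effect. The treated wells also receive dimethyl sulfoxide, which the controls lack. However, her dilutions give only 0.05%, 0.1% and 0.125%, and Trichomonas generally tolerates several times those levels. To explain the top dose, the solvent would have to cut three doublings to about 1.6, which is implausible at that concentration. If curcumin were inactive, all wells should grow close to eightfold. A 0.125% solvent control would be a tidy addition, but its absence doesn't undermine this result.

Curcumin can also colour the medium and partly precipitate at these doses. Colour doesn't affect a direct count, and crystals are readily distinguished from flagellated cells, although the dissolved concentration may be below the nominal one.

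She can conclude that curcumin inhibits T. vaginalis growth in vitro in a dose-dependent way. Two-day counts are about 25%, 50% and 63% below control, putting the concentration that halves the count near a nominal 100 μM. Since every culture still multiplied, this shows partial growth inhibition and does not establish killing.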